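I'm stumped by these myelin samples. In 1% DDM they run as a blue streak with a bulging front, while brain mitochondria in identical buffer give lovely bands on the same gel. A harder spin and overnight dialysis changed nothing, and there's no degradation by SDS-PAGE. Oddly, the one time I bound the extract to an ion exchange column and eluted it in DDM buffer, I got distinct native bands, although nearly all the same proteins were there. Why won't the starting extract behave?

The likeliest culprit is lipid. Myelin is 70 to 80% lipid by dry weight, so at equal protein it brings several times more than mitochondria do. That overloads the DDM, producing mixed micelles that soak up Coomassie, streak and swell the front. They neither pellet nor dialyse away, but your column would have washed the lipid through while retaining the proteins.

Keep DDM at 1% and solubilise at 1, 0.3 and 0.1 mg/ml protein, with a 2% condition alongside. Load equal protein, blotting if necessary, and keep G-250 at a quarter of the detergent concentration. Sharpening with dilution points to lipid overload. For a direct check, add some column flow-through back to the eluate and see whether the streak returns.

If dilution is insufficient, make the column your routine preparation. Bind to a small spin column, wash with 10 to 20 volumes containing 0.03 to 0.05% DDM, step elute and desalt to about 50 mM NaCl. For any spin concentration, use a 100 kDa filter, since tighter ones also concentrate DDM micelles. To avoid salt elution, you could instead try diluting the extract tenfold in buffer with 0.5% DDM and reconcentrating on that filter. This may not clear myelin's lipid load, so compare with your column eluate and check the filtrate for small proteins.

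Less likely, the column removed myelin basic protein, which can aggregate with acidic lipids and dye, so check whether it is among the few missing proteins. Also, delipidation and salt can separate real partners, so confirm any important complex by crosslinking the membranes before extraction.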